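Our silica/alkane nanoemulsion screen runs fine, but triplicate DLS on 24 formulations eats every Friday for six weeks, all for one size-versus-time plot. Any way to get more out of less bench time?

I'd drop the routine triplicates, measure on fewer dates and stop following clear failures. But plot polydispersity too, since the z-average can stay flat for weeks while droplets ripen, so you could pick the wrong winner. This happens with copolymer particles and is worth checking for with silica.

1. Measure on days 0, 2, 7, 21 and 42. Early points catch fast failures, while slow changes need longer gaps to show.
2. Make one dilution per formulation. Repeat three representative formulations with independent dilutions at the start to estimate your scatter, and thereafter repeat only surprises.
3. Set a dropping rule now, such as free oil, a confirmed 30% size increase or a polydispersity rise well beyond your scatter. After day 7, follow only the best eight or so, plus one poor performer for comparison. Keep the others on the shelf in case you need a final reading.
4. Photograph the whole rack weekly under the same lighting. This takes minutes and catches creaming and oiling off, which DLS can miss.
5. Save a fixed method and prepare each dilution while the previous one runs. With the diluent already at measurement temperature, 60 to 120 seconds of equilibration is usually enough.
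6. Spend some of the saved time making three independent batches of your top three formulations, since batch variation is the error bar that matters. If possible, compare them fresh and aged by analytical centrifugation, which separates droplets by size and better reveals broadening or a second population.

Three full rounds and two rounds of nine come to 90 measurements before checks and confirmation batches, against your current 432.

You can also plot radius cubed against time for your finalists' first two to three hours. A straight rise is consistent with Ostwald ripening, and its slope gives you an initial rate to compare across alkanes and silica loadings, though not to extrapolate over weeks. Accelerating growth points towards coalescence or flocculation, so put those samples under the microscope.

If you need complete curves for all 24, try borrowing a DLS plate reader or autosampler. If you only need a winner, a week at 40 to 50 °C makes a useful prescreen, though heat can change the ranking, so confirm at room temperature.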